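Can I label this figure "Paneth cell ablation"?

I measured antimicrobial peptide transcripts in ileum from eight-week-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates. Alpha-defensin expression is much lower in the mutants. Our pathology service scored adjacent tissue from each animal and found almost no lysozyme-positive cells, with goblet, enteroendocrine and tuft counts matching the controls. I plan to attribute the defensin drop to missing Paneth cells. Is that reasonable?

Best answer: Data like yours arise when Atoh1 deletion removes Paneth cells, taking their transcripts with them. Interpretation gets harder in this cross at around six months and beyond, when other small intestinal secretory lineages can be missing too, even though the colon stays intact.

Your mice are eight weeks old, and their other lineages were counted and are normal. The model is therefore behaving selectively at the age you used it. Keep the label, compare expression with littermates as planned, and give the age and cell counts in the legend.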